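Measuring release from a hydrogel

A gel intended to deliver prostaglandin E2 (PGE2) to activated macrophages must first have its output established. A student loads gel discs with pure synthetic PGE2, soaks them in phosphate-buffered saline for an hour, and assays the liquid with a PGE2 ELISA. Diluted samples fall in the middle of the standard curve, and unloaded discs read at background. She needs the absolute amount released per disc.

The ELISA is suitable here. Overestimation is a concern in activated macrophage supernatants, where the antibody probably also detects other cyclooxygenase products. Laboratories disagree about that effect, so check such supernatants against isotope-dilution liquid chromatography with tandem mass spectrometry when absolute values matter.

These discs, however, released pure PGE2 into saline, with no cells to make related lipids. Read the concentration from standards prepared in matching buffer, multiply by the dilution factor, and multiply by the soaking volume to obtain the amount per disc.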